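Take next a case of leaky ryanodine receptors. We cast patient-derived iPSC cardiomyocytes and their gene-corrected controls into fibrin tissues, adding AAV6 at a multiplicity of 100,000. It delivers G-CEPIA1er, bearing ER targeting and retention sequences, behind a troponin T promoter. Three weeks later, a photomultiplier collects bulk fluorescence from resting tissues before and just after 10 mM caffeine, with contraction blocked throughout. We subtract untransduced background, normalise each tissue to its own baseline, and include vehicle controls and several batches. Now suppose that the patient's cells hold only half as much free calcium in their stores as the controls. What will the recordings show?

We start with the sensor, which brightens as it binds calcium, with a dissociation constant of roughly 0.7 mM and a range of roughly fivefold. Caffeine opens the ryanodine receptors and drains the store, so fluorescence will fall.

Could some sensor lie outside the reticulum and mislead us? It carries both targeting and retention sequences, and any that strayed into the cytosol would barely respond to the micromolar calcium there. It would add a dim, steady background, slightly reducing the response in both lines. We have no reason to expect enough of it to obscure the comparison.

Next we consider normalisation. Dividing each tissue by its own baseline removes differences in expression, but also removes the difference in resting brightness. What survives is how far each signal can fall.

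For a rough illustration, we take 0.8 mM free calcium in control stores and 0.4 mM in the patient's. Resting fluorescence would be about 3.1 and 2.4 times the calcium-free level. Complete emptying would then take the controls to about 0.32 of baseline and the patient's tissues to about 0.42. Incomplete emptying would make both falls shallower.

Both sets of recordings will therefore start at 1 and drop with caffeine, while vehicle traces stay flat. The patient's tissues will show a smaller fractional drop, but the difference will be modest, well short of twofold.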